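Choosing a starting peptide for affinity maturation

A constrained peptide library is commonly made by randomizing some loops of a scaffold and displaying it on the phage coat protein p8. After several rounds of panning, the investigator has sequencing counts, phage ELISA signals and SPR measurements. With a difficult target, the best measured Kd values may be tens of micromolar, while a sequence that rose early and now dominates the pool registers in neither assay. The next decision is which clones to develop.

Advance the dominant clone provisionally alongside the best confirmed binder. Avidity can enrich binding too weak for either assay, so demanding a positive result may discard the most improvable parent. Test whether a confirmed peptide competes with its phage. Then substitute each non-cysteine position individually with NNK, pan twice with and without target, and sequence. Drop it if recovery and residue preferences are target-independent. Otherwise, fully randomize its untouched loops in separate p8 libraries, keeping the binding loops fixed. Move to p3 only after improvement, because monovalent display loses weak binders. Evidence for this route is limited, so confirm descendants by SPR.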